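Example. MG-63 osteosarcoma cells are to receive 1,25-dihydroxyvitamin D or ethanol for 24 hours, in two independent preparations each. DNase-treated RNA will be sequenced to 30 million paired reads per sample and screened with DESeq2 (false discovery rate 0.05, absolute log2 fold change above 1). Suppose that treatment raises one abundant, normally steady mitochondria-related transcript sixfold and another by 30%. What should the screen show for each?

Following your two transcripts from cell to count table, the first place to lose them is extraction and library preparation. Whole-cell lysis recovers both nuclear-encoded and mitochondrially encoded messages, and either generally survives poly(A) selection or ribosomal depletion. DNase removes the DNA that could otherwise add false counts. Any remaining fractional loss should be similar in treated and ethanol samples, so it cancels in the ratio. DeESeq2's median-based normalisation also prevents one abundant, induced transcript from shifting the baseline appreciably.

The other concern is whether two preparations can separate a change from noise. At 30 million read pairs, an abundant transcript should collect thousands of counts, making counting error roughly a few percent or less. Variation between preparations will matter more, perhaps roughly 10–20% for a steady transcript in a cell line, and DESeq2 stabilises that estimate by sharing information across genes. Hiding a sixfold rise would take severalfold disagreement between preparations. Pushing a 1.3-fold rise past twofold would take an error of over 50% in the ratio. Neither is likely here.

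You should see the sixfold transcript called as upregulated, with a log2 fold change near 2.6 and an adjusted p-value well below 0.05. The 30% transcript should show a log2 fold change near 0.38 and miss the list because it falls below your cutoff of 1, whether or not it reaches statistical significance. Its absence would not mean that it was unchanged.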